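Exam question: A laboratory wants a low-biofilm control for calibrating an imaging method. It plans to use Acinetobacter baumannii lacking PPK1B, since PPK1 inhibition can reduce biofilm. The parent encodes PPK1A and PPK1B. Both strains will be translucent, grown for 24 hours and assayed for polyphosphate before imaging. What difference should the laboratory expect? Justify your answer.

Model answer: The control is defined by removing one of two enzymes with the same product. Depletion in such a mutant verifies that enzyme's contribution, but the phenotype may belong to its partner. With PPK1A still present, the images could look alike, and the laboratory might blame its method or decide that PPK1 is irrelevant.

It should expect less polyphosphate, but quite possibly undiminished biofilm. PPK1B loss can give exactly that, whereas PPK1A loss can reduce biofilm while leaving polyphosphate near normal. The basis is unknown and results differ among laboratories, so the pattern must be checked locally.

The laboratory should compare both single mutants with the parent at equal passage, using an established assay such as crystal violet. It should choose its control by measured biofilm, even if that strain's polyphosphate is normal, and confirm the defect by complementation.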